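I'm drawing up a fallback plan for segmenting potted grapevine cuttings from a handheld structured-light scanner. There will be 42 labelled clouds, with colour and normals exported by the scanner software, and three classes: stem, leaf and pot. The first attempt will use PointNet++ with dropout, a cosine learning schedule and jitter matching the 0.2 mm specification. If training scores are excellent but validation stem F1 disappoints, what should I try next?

Best answer: That pattern would point to a model fitting the peculiarities of a few examples, with an augmentation sized for the instrument. How accurately something was measured tells you little about how much disturbance a learner needs. If the peculiarities survive the disturbance, it will probably go on using them.

A cutting whose points have moved by 0.2 mm still has every shoot in its familiar place. The network could keep recalling those places while neglecting bark colour and surface direction. Believing that jitter had already been tried, you might then spend weeks labelling more vines.

I would first make the jitter much larger. In small sets of young tomato plants with colour and normals, realistic noise is nearly useless, yet noise of 4-11% of plant height can be worth about 15 points of stem F1. Whether that transfers to vines and your scanner needs checking.

Rescale each cutting to a height of one and retain the exported normals, since recomputing them from scrambled points could do harm. Run σ = 0, 0.02, 0.04, 0.08 and 0.12, with new Gaussian offsets per training load and no clipping. Don't drop a setting because it no longer looks like a vine. If the approach works, seed-averaged stem F1 on clean validation clouds should rise and held-out loss should stop creeping upwards. Continue until the score plateaus, and confirm on unused cuttings.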